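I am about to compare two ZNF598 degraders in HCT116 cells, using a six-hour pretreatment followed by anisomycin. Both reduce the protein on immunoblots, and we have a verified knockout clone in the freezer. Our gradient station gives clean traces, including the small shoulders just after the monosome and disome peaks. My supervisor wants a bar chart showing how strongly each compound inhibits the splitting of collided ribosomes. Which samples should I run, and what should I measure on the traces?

Build the chart from three measurements: polysomes, 60S and 80S. Anisomycin drives material from the first into the other two, and losing ZNF598 suppresses that shift. A working degrader should therefore keep all three closer to their unstressed levels. Keep 80S in, even if you expected splitting to yield only subunits.

Your shoulders are probably halfmers, which carry an additional 40S subunit. They look like ideal evidence of splitting, but they appear after anisomycin even when ZNF598 is deleted. Counting them would make both compounds seem weaker, and normalising them to the knockout would leave a tiny, noisy denominator.

1. Thaw the knockout and run a time course against parental cells at about 500 nM anisomycin. Choose the time that separates them best.
2. Prepare vehicle, each degrader and knockout, all with and without anisomycin, in at least three biological replicates.
3. Integrate polysomes, 60S and 80S, and divide each by total ribosomal absorbance. Separate the shoulders the same way every time and give them their own panel.
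4. Subtract each unstressed fraction from its anisomycin partner to get Δ. Do this for the knockout too, as it may still respond.
5. For each measurement, compute 100 × (Δvehicle − Δdegrader)/(Δvehicle − Δknockout).
6. Average the measurements for which vehicle and knockout differ clearly beyond noise. Draw error bars from biological replicates, since the three measurements describe one redistribution.
7. Compare the unstressed traces. A compound that reduces ribosome loading could pass for an inhibitor. If baselines move, use harringtonine runoff with puromycin labelling, because the polysome-to-monosome ratio cannot establish elongation speed.
8. Give both degraders to the knockout, where an effect that works through ZNF598 should be absent.

Treat the score as provisional, since it rests on deletion in one neuroblastoma line. Confirm the directions in your HCT116 controls and check that the measurements agree. The percentages need not match the depletion on your blots.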